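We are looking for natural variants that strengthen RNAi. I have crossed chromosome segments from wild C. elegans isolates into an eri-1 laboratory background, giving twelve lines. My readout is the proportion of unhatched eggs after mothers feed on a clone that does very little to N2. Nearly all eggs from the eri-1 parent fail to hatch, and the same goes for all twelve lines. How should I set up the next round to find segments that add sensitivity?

Most people would dilute the food to a half, a quarter and a tenth, but all three could fall below the dose that kills embryos. A clone that spares N2 may push eri-1 only slightly past its threshold, and lethality could largely vanish with just one part vector to two parts RNAi.

1. Bring the RNAi and empty-vector cultures to equal density. Per milliliter, use 1,000, 850, 750, 670 or 500 µL of RNAi culture, making up the rest with vector.

2. Feed these to the eri-1 parent and keep the strongest mixture leaving about 5–20% of eggs unhatched. You want increases, so you needn't find the midpoint.

3. If lethality plunges between two mixtures, try the weaker on your lines or test between them. Dilute beyond half only if lethality is still high.

4. Score all lines beside the parent on a single plate batch. Include vector-only controls, since wild segments can affect hatching themselves.

5. Retest hits with another weak clone.

Don't skip the pilot, because this range is extrapolated from very little evidence.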